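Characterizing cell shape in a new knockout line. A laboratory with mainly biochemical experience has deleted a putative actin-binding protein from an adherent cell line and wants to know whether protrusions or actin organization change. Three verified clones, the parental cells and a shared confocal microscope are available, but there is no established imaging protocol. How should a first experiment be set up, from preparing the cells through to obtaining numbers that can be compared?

Start with phalloidin staining of fixed cells, processing the parent and all three clones together. Seed about 10,000 to 20,000 cells per well of a 24-well plate on #1.5 coverslips coated with 10 µg/ml fibronectin. Grow overnight, aiming for mostly isolated cells.

Fix without rinsing in 4% methanol-free formaldehyde at 37 degrees for 15 minutes. Permeabilize with 0.1% Triton X-100 for five minutes, stain with fluorescent phalloidin and DAPI for 30 to 60 minutes, wash and mount in antifade. Pipette gently and never let coverslips dry, because protrusions tear easily.

Use a 60x or 63x oil objective, roughly 100 nm pixels and short stacks at 0.3 µm steps, with identical, nonsaturating settings. Choose fields by DAPI to avoid bias, collecting 30 to 50 cells per line in each of three independent experiments.

In Fiji, threshold projections to measure area, circularity and aspect ratio. With filenames blinded, count filopodia per unit perimeter and score lamellipodia and stress fibers. Run statistics on experiment means, keeping clones separate. Trust changes shared by all three, then confirm by re-expressing the protein.

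If nothing differs, fix 30 to 60 minutes after plating or film live edges, since overnight spreading can hide slower protrusion. If the knockouts mainly gain stress fibers, also compare all lines on bare glass or poly-L-lysine, since strong adhesion to fibronectin can mask extra filopodia. This applies to fibroblasts lacking capping protein, but may not hold for other knockouts.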